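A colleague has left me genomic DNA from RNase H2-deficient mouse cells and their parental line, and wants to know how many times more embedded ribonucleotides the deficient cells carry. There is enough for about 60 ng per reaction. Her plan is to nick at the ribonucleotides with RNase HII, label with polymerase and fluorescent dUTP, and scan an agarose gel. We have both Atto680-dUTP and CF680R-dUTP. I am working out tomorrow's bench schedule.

Above all, I must run every stopped reaction through a P30 gel-filtration spin column before loading. The gel separates free nucleotide nicely, but dye stocks can hold fluorescent impurities that land on the genomic band. They would inflate both cell lines and flatten the difference, and dye standards wouldn't correct that. Here is my order of work.

1. I'll use CF680R-dUTP, whose signal is roughly an order of magnitude stronger and suits inputs below 100 ng. Atto680-dUTP would suit 100–500 ng. I should expect CF680R to need cleanup every time, whereas Atto680 varies by batch.

2. For each line, I'll digest with RNase HII and label in one tube, alongside a matched tube without RNase HII. I'll also set up no-polymerase and no-DNA controls with the full amount of dye.

3. After stopping the reactions, I'll reserve part of each control and put everything else through columns, keeping the flow-through. Recovery varies, so I'll measure DNA afterward.

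4. I'll load the samples, dye standards, and both versions of the controls on one gel. The size of the impurity signal isn't well documented, so this is my batch test. The no-DNA lane shows comigrating material, and the no-polymerase lane also shows anything clinging to DNA. Unless both are nearly empty after cleanup, I'll purify again. I could omit columns in future only if the crude controls were negligible next to my weakest sample.

5. I'll calculate dye per microgram as (sample intensity − no-polymerase intensity)/(calibration slope × micrograms in the band). Subtracting the matched value without RNase HII will exclude nicks that were already there.

6. To check linearity, I'll mix deficient and parental DNA in several proportions, always totaling 60 ng, and process them identically.

She'll get a deficient-to-parental ratio. The polymerase can add several labels at each nick, so I can't give absolute counts without DNA of known nick density.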